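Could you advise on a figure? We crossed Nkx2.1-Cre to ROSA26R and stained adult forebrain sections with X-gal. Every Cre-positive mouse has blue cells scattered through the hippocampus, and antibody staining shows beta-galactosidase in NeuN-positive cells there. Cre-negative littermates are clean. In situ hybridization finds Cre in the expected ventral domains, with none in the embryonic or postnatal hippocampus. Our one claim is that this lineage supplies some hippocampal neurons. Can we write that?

Report the hippocampus as receiving neurons from this lineage, and show the NeuN co-stain beside your controls. ROSA26R needs more scrutiny when a claim rests on unstained tissue, because recombination can be weak or mistimed, and qualitative evidence suggests that it misses some neurons in Fgf8-CreER and Fgf17-CreER lineages. Labs differ on this, so check recombination and then a neuronal reporter if you ever claim absence. Your present claim rests on cells you can see. Any missed neurons would only add to that contribution, so no further cross is needed.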